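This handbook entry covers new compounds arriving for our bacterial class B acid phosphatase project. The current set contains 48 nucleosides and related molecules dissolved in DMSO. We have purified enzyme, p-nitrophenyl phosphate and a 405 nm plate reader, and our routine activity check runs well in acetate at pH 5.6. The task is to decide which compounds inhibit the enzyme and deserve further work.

1. Assay everything at 100 µM in both pH 5.6 acetate and pH 8 Tris, because acidic conditions can conceal inhibition or even show stimulation.
2. Extend slow reactions within their linear range, since the slower condition may reveal the inhibitor.
3. Quench 60 µL in 100 µL of 3 M NaOH to equalise colour development.
4. Subtract blanks and divide by same-pH vehicle rates, because baseline activity differs.
5. Retain reproducible inhibitors from either condition, without averaging. Reversal is sparsely documented, so confirm any with a dose series across pH.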